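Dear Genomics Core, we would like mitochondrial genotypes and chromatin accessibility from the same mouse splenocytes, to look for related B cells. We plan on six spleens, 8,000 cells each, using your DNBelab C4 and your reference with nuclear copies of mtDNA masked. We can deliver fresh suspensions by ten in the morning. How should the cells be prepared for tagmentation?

Thanks for the details. Nuclear lookalike sequences often divert mitochondrial reads during alignment, but the masked reference takes care of that.

Keeping mtDNA means fixing whole cells, so you will be amplifying from chemically treated material. Preservatives that tie molecules together can leave DNA difficult to copy, and one manufacturer's reactions may cope where another's struggle. Most users would borrow formaldehyde from the 10x method. On C4, that can leave fewer than one fragment in five mitochondrial, possibly because crosslinks block the polymerase in the droplets. Many related B cells would go unconnected for lack of coverage.

For this instrument, please fix in methanol. It forms no crosslinks, should make about half of your spleen fragments mitochondrial, and gives better transcription start site enrichment in cell lines. Hold washed cells in 1 mL of precooled absolute methanol on ice for 10 minutes, spin at 300 × g for 5 minutes at 4°C, and wash with 1 mL of cold PBS. Then give them 10 minutes on ice in 100 µL of our 0.1% NP-40 buffer, wash three times, and resuspend in PBS with 1% BSA for counting.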